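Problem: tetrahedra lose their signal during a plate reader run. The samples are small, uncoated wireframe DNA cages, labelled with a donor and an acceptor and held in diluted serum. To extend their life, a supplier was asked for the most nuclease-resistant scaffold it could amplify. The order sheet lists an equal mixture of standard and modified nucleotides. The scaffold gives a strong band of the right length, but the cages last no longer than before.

The equal mixture on the order sheet is the clue. If the modified nucleotides are α-thio-dNTPs, 50% is far beyond what wireframe folding tolerates. The polymerase still delivers scaffold, but the cages misfold and are readily digested. Even 35% impairs assembly, so a strong scaffold band offers no reassurance.

Reorder at 20%, specifying 40 µM α-thio-dNTP plus 160 µM normal dNTP for every base. Protection peaks around 15–20%, where you can expect roughly twice the unmodified survival after ten hours. Do not try to save the old batch by adding staples.

Fold the replacement beside an unmodified control, inspect both by microscopy and gel, and reduce the share if loose scaffold is more frequent. Include donor-only wells so that you can compute E = 1 − I_DA/I_D from donor emission with and without acceptor. End with DNase, then estimate survival as (E − E_digested)/(E_initial − E_digested).

The best share has not been established across shapes. Confirm it for your tetrahedron with 0, 10, 15, 20 and 35% in the same lot of serum.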